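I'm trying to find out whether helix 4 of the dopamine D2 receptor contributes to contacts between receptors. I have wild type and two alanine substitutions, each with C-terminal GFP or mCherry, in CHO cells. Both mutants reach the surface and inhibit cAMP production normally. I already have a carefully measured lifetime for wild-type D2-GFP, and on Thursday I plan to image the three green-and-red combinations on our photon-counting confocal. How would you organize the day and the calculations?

Make it six receptor dishes on Thursday, so that each green-and-red combination has a GFP-only partner of the same variant. Bring a non-interacting membrane pair too, and repeat this layout on later days.

Those partners matter more than anything else here. Your cAMP assay shows that the receptor works, but says nothing about GFP's unquenched lifetime. That can differ in a helix mutant by as much as FRET would change it. Evidence on such shifts is sparse, so I cannot predict whether your alanines have one.

Image the GFP-only membranes first without changing settings. Should a mutant stand apart from the others beyond replicate variation, resequence it and scan its emission to see whether your spectral corrections and Förster radius still apply.

Then fit amplitude-weighted lifetimes and use E = 1 − τ(variant with mCherry)/τ(same variant alone). Your stored wild-type value would make a longer-lived mutant seem to have lost contacts.

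Follow up with an acceptor titration at low receptor density, judged against measured expression and the membrane control. Check any reduction by co-immunoprecipitation before implicating helix 4.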